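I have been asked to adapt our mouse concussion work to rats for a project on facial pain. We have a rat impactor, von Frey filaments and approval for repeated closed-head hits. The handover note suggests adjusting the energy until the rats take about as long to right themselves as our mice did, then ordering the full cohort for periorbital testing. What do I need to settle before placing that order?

I need to settle where the piston lands. In mice, hits over bregma can produce periorbital allodynia while identical hits about 5 mm forward leave thresholds near sham. Both delay righting similarly, so matching righting times could give me concussed rats with no facial sensitivity to study. The evidence is limited, and I cannot assume the distances transfer to rats. I will pilot sham, bregma and forward groups, hold impact energy equal, and verify contact with ink. The threshold difference between sites, with its confidence interval, will guide my choice before I order.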